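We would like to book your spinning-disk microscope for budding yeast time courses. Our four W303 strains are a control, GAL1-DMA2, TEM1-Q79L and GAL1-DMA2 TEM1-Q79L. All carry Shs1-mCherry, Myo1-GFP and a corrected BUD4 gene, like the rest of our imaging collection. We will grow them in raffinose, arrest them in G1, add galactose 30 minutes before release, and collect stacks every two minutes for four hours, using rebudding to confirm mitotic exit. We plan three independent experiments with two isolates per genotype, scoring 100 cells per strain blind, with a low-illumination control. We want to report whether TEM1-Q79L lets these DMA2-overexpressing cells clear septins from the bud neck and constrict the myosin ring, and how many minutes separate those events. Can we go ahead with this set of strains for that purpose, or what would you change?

The 30 minutes of galactose is what I would have expected to limit this experiment, since weak Dma2 induction could look like rescue. But raffinose leaves GAL1 ready to respond, and with galactose present after release, the cells have roughly another hour or more before cytokinesis. That should be ample. A longer induction would probably add little by then, while prolonging the arrest and giving excess Dma2 more opportunity to disturb septin assembly. Your GAL1-DMA2 strain will also show directly whether the block is established under these conditions.

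The background is my next thought. Ordinary W303 carries a defective BUD4 allele, which destabilizes the septin double ring and could make clearance look easier than it normally is. You have corrected that in all four strains, so the concern falls away. The fluorescent tags could have mild effects, but they are shared across the comparison, and two isolates per genotype make a stray suppressor an unlikely explanation. TEM1-Q79L alone shows what that allele does without excess Dma2.

I also wonder whether a cell that retains its septins might simply be stuck in mitosis. Rebudding answers that, because it shows the cycle has moved on even if the old neck remains unresolved. Four hours should leave enough time to distinguish a modest delay from a persistent block.

That leaves the frame rate. Myosin constriction takes several minutes, so stacks every two minutes should capture it, along with the septin change at the same neck. Each cell's interval will be known to about one frame, and some events will fall in the same frame, but 100 cells per strain across independent experiments should support a useful average in minutes. Faster imaging would sharpen individual timings at the cost of bleaching and light stress, which could delay the events themselves. Your low-illumination control already tests for that at the planned rate.

I can't predict whether TEM1-Q79L will rescue, but I'm confident that these strains and controls can give an interpretable answer either way. Go ahead and book the microscope with the set as it stands.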